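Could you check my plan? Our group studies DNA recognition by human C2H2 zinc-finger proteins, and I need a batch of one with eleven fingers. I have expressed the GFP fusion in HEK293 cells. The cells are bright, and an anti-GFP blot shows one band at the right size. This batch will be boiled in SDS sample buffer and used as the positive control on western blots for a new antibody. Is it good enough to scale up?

Yes, scale up in HEK293 cells. When a zinc-finger array has to select DNA in SELEX, brightness and a correct band cannot tell you whether it will work, and wheat germ extract is the better starting source. Your batch will be denatured, so its ability to bind DNA is irrelevant, and the blot already shows what you need. Harvest with protease inhibitors, freeze aliquots, and run a dilution series beside untransfected lysate. Probe parallel lanes with anti-GFP and the new antibody, and check that both detect the same band, allowing for the tag's added mass.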